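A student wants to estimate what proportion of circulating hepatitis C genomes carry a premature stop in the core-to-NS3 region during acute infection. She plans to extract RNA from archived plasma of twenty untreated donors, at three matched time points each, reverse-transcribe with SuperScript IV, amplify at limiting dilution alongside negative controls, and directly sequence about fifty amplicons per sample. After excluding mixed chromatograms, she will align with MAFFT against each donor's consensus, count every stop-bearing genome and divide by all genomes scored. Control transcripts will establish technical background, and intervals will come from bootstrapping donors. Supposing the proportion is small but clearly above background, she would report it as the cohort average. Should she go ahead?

The most obvious source of false stops is copying error. Direct sequencing at limiting dilution handles most of it, because late PCR errors disappear into the consensus and early ones usually produce mixed peaks. Reverse-transcription errors do survive as clean sequence, but the control transcripts measure that contribution. They also carry errors from their own synthesis, so a signal clearly above that background is, if anything, a conservative finding.

Counting every stop-bearing genome could look like double counting when several share a mutation. That would matter for a mutation rate, which requires independent events. Her question is what proportion of circulating genomes carry a stop, so each separately sampled template belongs in the count, including any defective lineage maintained by complementation. Likewise, a genome need not be able to replicate to belong in that total.

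Excluding mixed chromatograms mainly removes wells with multiple templates or early PCR errors, and should not appreciably favour intact over stop-bearing genomes. A point stop should hardly affect amplification either. Core through NS3 lies within one open reading frame, so premature stops are straightforward to define against each donor's consensus. Degradation during storage would chiefly reduce the number of amplifiable templates, regardless of whether they carry stops.

Fifty sequences say little about a rare class in one sample, but the full set contains roughly 3,000, and she is making a cohort-level claim. Similar sampling depth and matched time points give donors approximately equal weight, while bootstrapping donors respects the dependence among their sequences. The result describes the average across these donors and times, without weighting by viral load, which suits her stated aim.

She should go ahead as planned. I am fairly confident that the proportion, read alongside the background and interval she is already measuring, carries little risk of misleading as a cohort average for this region.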